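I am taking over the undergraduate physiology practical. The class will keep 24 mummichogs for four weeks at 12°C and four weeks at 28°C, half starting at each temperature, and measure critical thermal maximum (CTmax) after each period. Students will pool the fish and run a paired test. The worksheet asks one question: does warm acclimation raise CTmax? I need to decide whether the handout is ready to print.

Half of these fish will have their cold trial a month after being acclimated and tested warm. That history leaves cold CTmax about 1°C above the value in fish tested cold first, without detectably changing the warm value. Balancing the groups will not cancel it, so the warm starters will show a smaller rise.

That would matter if students were ranking individuals by plasticity or reporting an exact acclimation capacity. I would then check the schedule against matched fish kept cold, and consider starting everyone with a long cold hold.

The worksheet, though, asks only about direction. CTmax rises with warm acclimation in both orders, and across these temperatures the rise is several times the gap between them. Pooling alters the average somewhat and adds some scatter, but it will neither create the increase nor hide it. Extra fish and another month of husbandry would lead the class to the same answer.

I am keeping the crossover and the pooled paired test, and sending the handout to print.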